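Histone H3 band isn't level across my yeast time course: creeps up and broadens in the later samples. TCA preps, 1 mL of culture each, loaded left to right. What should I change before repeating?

Harvest equal cell numbers instead of equal volumes. Your later samples probably contain more cells, and overloading distorts small bands like H3.

1. Collect the same amount each time, say 2 OD600 units, resuspend in 100 µL of sample buffer, and load 5 to 10 µL.
2. Wash TCA pellets with cold acetone, since residual acid and salt also distort migration. If the buffer turns yellow, add 1 M Tris base a microlitre at a time until blue.
3. Load a 15% gel out of time order, with sample buffer in empty wells, to separate sample effects from position.

First, rerun an existing late sample neat and diluted twofold and fourfold beside an early one. If dilution levels the band, adjusted loading may rescue this time course.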